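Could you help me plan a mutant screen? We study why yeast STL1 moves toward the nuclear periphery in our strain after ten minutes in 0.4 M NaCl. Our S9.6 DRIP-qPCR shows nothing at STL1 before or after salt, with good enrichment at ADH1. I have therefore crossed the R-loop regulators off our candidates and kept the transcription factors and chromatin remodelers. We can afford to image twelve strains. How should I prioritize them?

Retest STL1 by R-ChIP before discarding any candidates. DRIP can overlook rapidly induced hybrids, probably because they are too fragile for purification without fixation, and ADH1 cannot vouch for another locus.

Salt-treat cells carrying FLAG-tagged RNase H1, fix them with formaldehyde in the flask, and perform anti-FLAG ChIP-qPCR. If STL1 rises above unsalted, intergenic and salted empty-vector controls, prioritize a THO mutant and RNase H1 overexpression. Hybrid-driven movement should strengthen in the former and weaken in the latter. That check matters because occupancy is indirect evidence, and the assay's advantage under salt stress is unproven.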